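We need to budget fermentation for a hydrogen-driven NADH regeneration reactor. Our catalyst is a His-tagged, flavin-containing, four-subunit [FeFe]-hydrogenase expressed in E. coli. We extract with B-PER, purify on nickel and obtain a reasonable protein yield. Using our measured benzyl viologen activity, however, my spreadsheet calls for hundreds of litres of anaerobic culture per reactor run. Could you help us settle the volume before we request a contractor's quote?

Hold the quote until you have remeasured activity after sonication. Detergent lysis can preserve protein yield while destroying most of a complex's activity, so your volume could be tens of times too large.

First, harvest five litres. Bubble nitrogen through all buffers to saturation, and keep cells and extracts flushed with argon. These precautions can suffice without a glovebox.

Second, take the cells up in 50 mL of buffer containing 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide (FMN), with lysozyme and DNase I. Use the whole recipe, since preventing oxidation or cofactor loss may matter as much as avoiding detergent.

Third, sonicate with a submerged tip at roughly 20% amplitude, alternating 5-second pulses and rests for about 40 minutes, or until protein release plateaus. Maintain the argon blanket and stay below 10 °C.

Fourth, centrifuge in sealed tubes for 20 minutes at 20,000 × g and 4 °C. Purify immediately on nickel equilibrated in that buffer minus FMN.

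Fifth, determine specific activity in extract and eluate using benzyl viologen at 578 nm and 37 °C. Begin with about 20 µg of purified enzyme in hydrogen-saturated buffer, subtract a nitrogen control, and confirm hydrogen evolution from reduced methyl viologen.

Sixth, verify that the resin withstands dithionite, and compare buffers with and without a fresh addition. Certain hydrogenases reportedly fade faster without it.

Finally, measure NADH formation under reactor conditions with any required partners, because dye rates cannot establish it. Then calculate:

Culture litres = required units ÷ (NADH-forming units per mg × mg recovered per litre).

Budget from that measurement, since the benefit is known for only one enzyme. If the contractor needs chemical lysis, first compare both methods on a divided pellet with identical additives.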